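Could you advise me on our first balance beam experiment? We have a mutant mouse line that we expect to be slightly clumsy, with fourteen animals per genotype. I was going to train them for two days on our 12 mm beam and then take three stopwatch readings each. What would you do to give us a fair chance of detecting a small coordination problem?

Above all, add a camera. Slightly clumsy mice may switch to crawling and still keep pace with walkers, which a stopwatch cannot reveal.

Add 10, 8 and 6 mm beams too, piloting their difficulty with controls. Some deficits show only at middling diameters, others only at the smallest. Film three trials on each, widest first.

With genotypes hidden and criteria agreed beforehand, sort all trials into walks (stepping on top, belly up), crawls (belly dragged or sides gripped) and failures (fell, jumped or needed rescue). Work out the fraction of attempts each mouse walked, counting failures as attempts. For each beam, run Fisher's exact test on the numbers of mice that did and did not mostly walk, requiring p below 0.0125. Only then interpret times and hindlimb slips, measured over a fixed central stretch and grouped by style.

Experience differs across labs, and hidden impairment is documented for one line, so time your crawls against your walks on matching beams. Follow up excess crawling with weighing, a wire hang and an independent gait test.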